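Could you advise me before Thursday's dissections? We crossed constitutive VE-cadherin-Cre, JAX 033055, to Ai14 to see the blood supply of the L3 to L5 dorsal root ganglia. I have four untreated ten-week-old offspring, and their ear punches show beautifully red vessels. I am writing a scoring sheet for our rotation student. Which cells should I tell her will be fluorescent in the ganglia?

Tell her to expect endothelium, macrophages and nearly every sensory neuron. This driver recombines in dorsal root and nodose neurons, while sparing sympathetic stellate neurons. Fleeting embryonic promoter activity is the likely reason, and excision lasts for life.

Have her stain for NeuN and CD31, record red neurons as a fraction of all neurons, and score only CD31-positive tubes as vessels. That count matters because the evidence is narrow and Ai14 could differ. If you need these ganglia with unlabeled neurons, breed Tie2-Cre (JAX 008863), accepting that it labels blood cells too.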